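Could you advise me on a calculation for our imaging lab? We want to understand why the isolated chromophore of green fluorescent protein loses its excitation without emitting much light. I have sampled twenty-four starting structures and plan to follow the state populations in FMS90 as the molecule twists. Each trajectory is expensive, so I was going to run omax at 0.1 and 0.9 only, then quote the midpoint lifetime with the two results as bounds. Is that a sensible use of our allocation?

Those two runs may both overestimate the lifetime, so their midpoint and spread would mislead you. At 0.1, a back-propagated child is thrown away for even modest overlap with the existing basis. At 0.9, it is thrown away unless it almost matches its parent at the spawning point, because omax also serves as that minimum. Both losses can hinder decay while leaving conservation checks looking healthy.

I would spend the allocation this way.

1. Start with a few trajectories at low csthresh, inspect the coupling magnitudes, and pick a threshold that catches the leading edge of each peak. Your lifetime may depend strongly on it.
2. Use the standard optimized widths and a poptospawn of at most 0.01.
3. Run all twenty-four structures with omax at 0.6, and quote that result.
4. Repeat them at 0.4 with unchanged positions and momenta. The advice to stay within 0.4 to 0.6 has not been widely tested, so this check is worthwhile.
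5. Should the populations diverge, compare the numbers of accepted children and find which overlap condition is responsible.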